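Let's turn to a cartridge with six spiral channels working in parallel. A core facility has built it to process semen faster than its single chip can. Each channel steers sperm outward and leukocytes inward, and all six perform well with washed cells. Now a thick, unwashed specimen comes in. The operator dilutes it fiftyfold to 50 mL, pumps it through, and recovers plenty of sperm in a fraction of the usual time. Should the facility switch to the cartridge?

A quick yes would credit the cartridge with a separation that may never have happened. With thick semen, sperm go where they should, but most leukocyte-sized particles can go with them. We suspect that gel survives dilution and occupies the inner wall. Six channels side by side won't help, because each sees fresh, unconditioned fluid.

You need passes in succession. Hold each channel at its washed-cell flow rate, dump the inner stream, and send the outer stream around again, aiming for four passes. The first couple mostly condition the liquid, and the later ones deliver your purity.

Now follow the volume: 50 mL becomes about 25, 12, 6 and finally 3. Parallel channels add dead volume, so you could run dry just when separation starts working. If so, start with more or use fewer channels.

This behavior hasn't been established across designs, so test yours. Add fluorescent 10-µm beads, count them and the sperm every lap, and watch them move back inward. If they won't, prewash or dilute further. Then confirm with genuine leukocytes.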